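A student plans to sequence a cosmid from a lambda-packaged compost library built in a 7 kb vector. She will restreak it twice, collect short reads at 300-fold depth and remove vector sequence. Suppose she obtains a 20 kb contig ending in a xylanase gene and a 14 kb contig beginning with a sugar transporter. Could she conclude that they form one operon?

A mixed culture is the usual worry, but two rounds of restreaking make that unlikely. The weaker assumption is that one recovered object holds one original unit. When units combine below a method's resolution, they are undercounted and each appears to contain too much. At hyperexcitable fly synapses, for instance, spontaneous signals taken for single packets of transmitter are too large, probably because several packets are released together.

Her cosmid is the single signal, and its DNA fragments are the packets. Counting two fragments as one would create an operon that no organism possesses.

Fosmids can carry two unrelated inserts separated by two complete vector copies, which short-read assembly merges and vector removal erases. Cosmids are ligated and packaged similarly, so the same structure is worth suspecting. Her length cannot exclude it, because 34 kb plus two backbones makes a packageable 48 kb. She should assemble the circle from long reads with vector retained, requiring reads that span each backbone. If vector divides the contigs, she should annotate them separately and treat both edge genes as possibly truncated.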